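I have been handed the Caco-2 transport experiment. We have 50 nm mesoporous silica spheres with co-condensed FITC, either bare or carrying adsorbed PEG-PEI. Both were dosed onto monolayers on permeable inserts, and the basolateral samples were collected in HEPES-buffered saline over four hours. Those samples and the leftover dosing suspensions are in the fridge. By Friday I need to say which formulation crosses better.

Ordinarily I would read the samples directly against one particle curve, but that assumes equal light per microgram. PEG-PEI can make such particles about 5 to 20 times dimmer at neutral pH, even though a positive surface sounds as if it should brighten fluorescein. For spheres this small I will plan on twentyfold, which could easily reverse my ranking.

That estimate rests on little evidence, so I will first read both stocks at equal silica concentration and one gain, and calculate R = (coated − blank)/(bare − blank).

The essential job is to dissolve everything before quantifying it. I will dilute each dosing suspension in transport buffer to make its own standards. Samples, standards and blanks will all be brought to 1 M NaOH and rocked overnight, putting the dye in a common environment. After reading at 490 nm excitation and 520 nm emission, I will divide each blank-subtracted signal by the matching slope.

This counts total dye, so my report must say that a small basolateral signal could be leaked label.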